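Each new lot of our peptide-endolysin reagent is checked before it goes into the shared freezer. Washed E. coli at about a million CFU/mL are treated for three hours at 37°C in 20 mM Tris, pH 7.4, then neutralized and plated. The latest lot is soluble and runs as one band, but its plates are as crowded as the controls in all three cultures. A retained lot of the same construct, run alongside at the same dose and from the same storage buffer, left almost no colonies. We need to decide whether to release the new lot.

The retained lot killed the same cells in the same buffer on the same day. That shows that these conditions allow this construct to work. An untried fusion can appear inactive in Tris at pH 7.4 and still kill in another buffer, at higher pH or after longer contact, so it deserves a wider screen before rejection. Here the assay has already been shown to suit the protein, and the ordinary reading holds: the new lot is faulty. Complete the usual release check.

1. Verify the tube labels, protein concentrations and dilution arithmetic. A dosing mistake can resemble a bad preparation and takes only minutes to exclude.
2. Check that the storage-buffer controls stayed near their starting density. Stable controls show that the loss of cells with the retained lot was due to the enzyme.
3. Work out the log reduction for each lot as log10(control CFU/treated CFU), using three-hour counts from the same culture. Pairing removes differences in inoculum.
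4. Use the detection limit for any empty plate, and report the reduction as a lower bound. Plating 0.1 mL of a tenfold dilution gives a limit of 100 CFU/mL, so an empty plate does not prove that nothing survived.
5. Apply the established release specification to all three cultures. Fail a lot that consistently matches the controls. There is no reason to search for a buffer that revives it, because users need it to perform as earlier lots did.
6. Quarantine the failed lot and review its purification and handling records. Solubility and a single band do not establish correct folding or activity.
7. Prepare a replacement and test it beside the retained lot under the same conditions. Log the failure against the lot number, since the construct itself remains active.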